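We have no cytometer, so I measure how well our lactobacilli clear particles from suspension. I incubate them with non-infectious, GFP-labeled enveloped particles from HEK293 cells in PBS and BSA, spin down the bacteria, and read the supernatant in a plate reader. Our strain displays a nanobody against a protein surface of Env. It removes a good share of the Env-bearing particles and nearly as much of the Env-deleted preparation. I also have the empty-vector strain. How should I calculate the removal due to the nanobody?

Rerun the assay with 50 mM methyl-α-D-mannopyranoside in PBS with 2% BSA before calculating anything. Your particles carry HEK293 glycoproteins that probably attach to lectins on the bacteria, and anything attached ends up in the pellet. Albumin cannot compete for those sites. Env-deleted particles may adhere more than Env-bearing ones, so using their loss as the blank can hide a working nanobody.

Match the stocks by capsid content. Incubate each with display cells, an equal number of empty-vector cells, and no cells, all in the same buffer. Spin and read as before.

After subtracting buffer fluorescence, calculate removal as 1 − (supernatant signal with bacteria ÷ signal without bacteria). Nanobody-dependent removal is the display value minus the empty-vector value for Env-bearing particles. Report all four removal values.

The benefit is not established for every strain or particle, so include a sugar-free set initially. Env-deleted removal should fall while the display strain keeps its advantage. If it stays high, titrate the sugar or try another competitor. Leave sugar out when you want total clearance, including natural adhesion.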